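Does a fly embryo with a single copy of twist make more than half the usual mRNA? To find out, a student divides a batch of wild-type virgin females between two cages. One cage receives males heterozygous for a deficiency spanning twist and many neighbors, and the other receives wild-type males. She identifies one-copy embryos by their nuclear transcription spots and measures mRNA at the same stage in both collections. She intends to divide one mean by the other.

**1. When can such a comparison exaggerate compensation?**

It can when the mothers carry the multigene deficiency. Their eggs may differ from control eggs in ways that raise even zygotic transcription.

**2. Could that be happening in these cages?**

No. The deficiency enters through sperm, and all the mothers come from one wild-type batch, so maternal genotype is already matched.

**3. How should she analyze her measurements?**

She should proceed as intended. Dividing the one-copy mean by the two-copy mean gives R, and 2R − 1 is the fraction compensated. Bootstrapping embryos supplies an interval.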